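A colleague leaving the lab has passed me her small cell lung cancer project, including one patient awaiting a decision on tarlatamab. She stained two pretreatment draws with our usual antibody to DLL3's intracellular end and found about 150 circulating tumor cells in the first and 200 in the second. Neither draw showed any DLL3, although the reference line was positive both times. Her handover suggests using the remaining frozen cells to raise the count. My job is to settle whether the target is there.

A negative stain speaks only for the epitope that the antibody recognizes. Ours lies inside the cell, and the drug's lies outside. A splice change could disrupt the first and leave the second, giving the same blank result in every draw. The reference line would offer no warning, as it does not share this patient's RNA.

Raising the count would therefore waste the frozen cells, and I will split them instead. Half will be stained intact for the extracellular domain, once I have validated that antibody under our conditions. Half will supply RNA so that I can amplify and sequence the stretch encoding the tail, next to the reference line.

Finding surface protein together with an altered tail would suggest that our stain missed the target. Finding neither domain and hardly any transcript would point to low expression, at least in these cells.

I do not know how often such splicing occurs, and this workup is not clinically established. Meanwhile, I am changing her entry to "cytoplasmic epitope not detected" and telling the oncologist that it cannot by itself rule out tarlatamab.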